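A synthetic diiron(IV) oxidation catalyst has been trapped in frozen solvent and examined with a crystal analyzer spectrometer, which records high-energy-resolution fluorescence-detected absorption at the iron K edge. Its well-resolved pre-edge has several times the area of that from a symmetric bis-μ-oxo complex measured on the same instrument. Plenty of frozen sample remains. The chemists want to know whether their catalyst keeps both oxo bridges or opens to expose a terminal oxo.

Begin with the origin of the signal. The 1s→3d transition is dipole forbidden at a centrosymmetric iron, leaving weak quadrupole intensity. Short, covalent, unevenly arranged bonds mix a fraction c² of 4p character into the 3d orbitals, so each oscillator strength becomes

f ≈ f(quadrupole) + c²f(1s→4p).

The area is kΣf, with k calibrated on known complexes. Nothing here specifies whether an oxygen is terminal or bridging. Pulling both bridges toward one iron raises c², as a terminal oxo does, and can roughly quadruple the calculated area. That factor rests on one computed model, so recalculate it for your ligands. Sharper detection leaves the ambiguity intact, and the area establishes only a strongly distorted iron.

Topology must therefore come from other consequences of the geometry. Two bridges hold the irons close, so measure EXAFS, expecting roughly 2.8–3.0 Å if closed and at least 3.2 Å if open. Lopsided bridges make the irons electronically different, so simulate the Mössbauer spectrum using each candidate's two calculated isomer shifts and the measured quadrupole splitting. Assign an open core when a long distance and similar irons accompany the intensity.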